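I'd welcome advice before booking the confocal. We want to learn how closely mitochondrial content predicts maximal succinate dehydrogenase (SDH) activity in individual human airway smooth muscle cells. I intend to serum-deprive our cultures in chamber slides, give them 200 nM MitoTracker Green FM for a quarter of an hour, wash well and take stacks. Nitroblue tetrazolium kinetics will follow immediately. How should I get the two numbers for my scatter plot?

Change the label before you book. That staining procedure reduces maximal SDH activity in this cell type, even when you wash extensively and supply an artificial electron carrier, so your activity axis would read low. Matrix-targeted GFP causes no detectable shift.

1. Give the cultures CellLight Mitochondria-GFP, dosed as the manufacturer directs, for 24 hours in growth medium at 37 °C. Wash with PBS, then begin 48 hours of serum deprivation.
2. Choose uniformly labelled cells, expecting around 40% to stay dark. Acquire 0.5 µm sections, deconvolve, threshold and express mitochondrial volume as a fraction of cell volume.
3. Run your tetrazolium reaction alongside a succinate-free chamber. Measure calibrated optical density outside the nucleus at 570 nm every 15 seconds, fitting the linear first eight minutes or so.
4. Obtain M/min from (ΔOD/min)/(26,478 M⁻¹ cm⁻¹ × optical slice thickness in cm), holding thickness constant.

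GFP volume fractions exceed those from MitoTracker Red, so use GFP for every point, and plot each cell's rate against its fraction.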